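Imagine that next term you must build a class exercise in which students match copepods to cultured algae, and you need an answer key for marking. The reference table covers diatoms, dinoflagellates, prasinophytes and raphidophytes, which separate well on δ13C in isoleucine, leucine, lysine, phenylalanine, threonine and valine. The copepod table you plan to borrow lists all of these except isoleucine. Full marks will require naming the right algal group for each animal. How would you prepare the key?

Your key can only be as good as the separation on the five amino acids your students will have. The software will name an alga for every copepod regardless, so you could end up marking people against an unreliable label.

In one library of these four groups, removing lysine leaves them all distinct, but removing isoleucine makes diatoms and prasinophytes overlap. My own hunch is that isoleucine records a difference between those two that the rest can't make up for. Notice that you have five amino acids either way, so counting columns won't help you.

Before writing any answers, run the discriminant analysis on your cultures twice. First subtract each culture's mean over six amino acids from its values. Then start again from the raw values, using only the five and their mean. Cross-validate both fits and inspect the errors for every pair, since your exercise needs all four groups.

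If every pair holds, write the key from the five-acid model, centring the copepods likewise. If any pair blurs, borrow a copepod table that includes isoleucine and build the exercise on all six.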